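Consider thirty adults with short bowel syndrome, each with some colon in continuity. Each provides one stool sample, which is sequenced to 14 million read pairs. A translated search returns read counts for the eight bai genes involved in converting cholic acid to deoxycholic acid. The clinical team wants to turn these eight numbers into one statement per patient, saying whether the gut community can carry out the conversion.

We can build the rule by asking where the counts come from. With N read pairs, a carrier supplying a fraction a of the DNA, gene length L and genome length G, the expected number of fragments is λ = NaL/G. The search recognizes a fraction s of them and also accepts B fragments from other genes, so the expected count is sλ + B.

The term B matters most. Because baiA, baiB, baiCD, baiF and baiH belong to large enzyme families, noncarriers can plausibly make B large for all five together. They can then agree even when a is zero, and neither summing nor voting removes the error. We need a gene with little background, and baiE is the best candidate. Both baiG and baiI also appear specific, but production can occur without them, so they serve as support.

Next, s falls when carriers differ from the references. Relaxing identity raises s but also raises B, by admitting baiE-like genes outside complete operons. Broader references recover carriers while keeping matches strict.

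Finally, sampling limits detection. Here, a = 0.001, L = 500 bp and G = 3.5 Mb give λ = 2, so rare carriers are easily missed.

The procedure follows from these terms.

1. Collect all eight proteins, where present, from Clostridium scindens, Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25, and add decoy homologs.
2. Begin with 80% identity over 30 residues and two independent fragments per gene.
3. Tabulate genes by patient, discounting those that persist without the remaining operon.
4. Assign a positive for baiE with baiG or baiI, checking that the other five are present.
5. Assign a negative when all three are missing, and report the depth.
6. Treat other patterns as uncertain, inspect their alignments, and let baiE settle forced calls.

The background explanation is inferred, and the markers lack independent validation. Test them and the thresholds by measuring deoxycholic and lithocholic acids in some of the stools.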